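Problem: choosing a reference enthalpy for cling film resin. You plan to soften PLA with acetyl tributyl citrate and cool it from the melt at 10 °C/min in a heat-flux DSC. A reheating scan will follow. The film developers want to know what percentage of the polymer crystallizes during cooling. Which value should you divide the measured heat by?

Identify the crystal form first. A cooling peak below 100 °C and a pre-melting exotherm suggest α′, yet low-D PLA with about 15 wt% PEG 1000 shows both at this rate and cools to α. Using the smaller α′ enthalpy there overstates crystallinity by roughly 30% of its value. Citrate blends need their own check. Remove a specimen before reheating and compare its X-ray (110)/(200) and (203) positions with neat PLA crystallized at 85 °C (α′) and 140 °C (α). Assign reheating separately. Use the matching enthalpy for cooling, or report both results as bounds if the match is unclear.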